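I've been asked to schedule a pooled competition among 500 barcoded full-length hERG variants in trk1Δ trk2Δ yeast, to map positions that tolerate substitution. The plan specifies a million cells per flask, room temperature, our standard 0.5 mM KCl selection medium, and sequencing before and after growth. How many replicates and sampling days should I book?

Bottlenecking would be the usual concern, but 2,000 cells per variant is ample.

What makes me pause is "standard", since it was standardised on other proteins. A dose that satisfies an efficient performer can leave a weaker one at baseline. The membrane-linking complex CORVET, for instance, looks inert on vesicles made for its relative HOPS, because it needs far more of one signalling lipid.

If hERG is similarly short of potassium, good and bad variants will stall together. Replicates would then measure noise, and I'd get no map.

Full-length hERG can need about 5–10 mM KCl to rescue, and fail at 1 mM or less. Reports conflict, so the first booking is a five-day pilot with unmutated hERG, a known inactive allele and empty vector. I'll span 0–100 mM, with close steps from 5 to 20, and settle just under the empty vector's growth threshold. If the controls separate there, their growth rates will set my sampling days, and their scatter will set the replicate number.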